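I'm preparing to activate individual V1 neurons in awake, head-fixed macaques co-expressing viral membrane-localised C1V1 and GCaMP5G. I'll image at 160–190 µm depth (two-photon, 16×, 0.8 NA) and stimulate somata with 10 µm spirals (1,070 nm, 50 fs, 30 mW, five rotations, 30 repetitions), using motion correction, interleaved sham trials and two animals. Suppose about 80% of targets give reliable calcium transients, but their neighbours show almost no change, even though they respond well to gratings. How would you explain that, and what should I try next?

The useful comparison is between what one neuron delivers and what its neighbour needs to fire. A cortical excitatory connection typically gives roughly 0.1 to 1 mV, only a minority of nearby pairs are connected, and threshold is roughly 10 to 20 mV above rest. Even a short burst will rarely close that gap, particularly as it also recruits inhibition. GCaMP5G barely registers subthreshold input and misses many single spikes, whereas a grating drives many converging inputs and sustained firing.

I would consider whether your beam excites cells beyond the target. At 160 to 190 µm, roughly a third to a half of the 30 mW should arrive unscattered, and the scattered remainder is too diffuse for appreciable two-photon excitation. Your focus should be about a micrometre wide and several micrometres long, with the effective activation zone perhaps a few tens of micrometres deep. Passing dendrites will catch some light, but present far less membrane than the targeted soma. Substantial spread would make neighbours respond, so their silence argues against it, although an occasional cell directly above or below could escape notice.

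Could the neighbours instead be unable to report a response, or have opsin desensitised by imaging? Their grating responses show that they are healthy and their indicator has range left, and success in 80% of targets shows that plenty of C1V1 remains available.

I would read this as successful, spatially selective activation, with synaptic effects too small to see in individual neighbours. It does not imply that the cells are unconnected. Next, move the spiral off the soma in 5 to 10 µm steps, laterally and axially, to measure resolution, and target some silent neighbours directly to confirm that they are excitable by light. To reveal network effects, pair stimulation with low-contrast gratings and pool many trials by distance and tuning, or stimulate groups of similarly tuned cells together.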